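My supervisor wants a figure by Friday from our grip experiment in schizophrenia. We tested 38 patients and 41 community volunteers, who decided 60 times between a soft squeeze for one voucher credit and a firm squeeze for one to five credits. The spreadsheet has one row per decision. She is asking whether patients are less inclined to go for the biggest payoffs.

Before averaging, I need to count who squeezed firmly all 60 times, by group. That habit can be roughly three times as frequent in patients, inflating their low-payoff effort and disguising a high-payoff deficit in the others. A mixed model won't reliably soak it up. Reports conflict, so our own counts must decide.

I'll compare those counts with Fisher's exact test and draw two panels from the same model, one including these people and one omitting them, choosing the primary beforehand. Omission itself lowers means, so if the panels disagree, I'll present both the habit's frequency and the remaining participants' difference.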